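Genome analysts naturally assume that a duplication lacking short-read support has a junction identical to the reference sequence. Usually the junction is distinctive, but few accurate reads cross it, probably because such regions sequence poorly.

Similarly, in bacteria with extreme GC content, assemblies started from short reads can lack whole gene clusters despite great depth, possibly through library bias or collapsed repeats. Both cases involve uneven recovery that takes a different method, long reads, to expose.

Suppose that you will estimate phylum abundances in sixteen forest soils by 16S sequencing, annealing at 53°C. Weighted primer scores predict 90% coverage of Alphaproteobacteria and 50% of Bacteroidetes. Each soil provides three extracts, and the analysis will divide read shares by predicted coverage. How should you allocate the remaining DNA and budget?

These estimates also follow a selective step, whose errors deeper sequencing merely repeats. The pattern matches, though the mechanisms may differ.

| Case | Tempting guide | Independent view |
|---|---|---|
| Duplications | Presumed junction identity | Long-read allele |
| Assembly | Mean depth | Long-read assembly |
| Soil | Predicted coverage | Group-specific qPCR |

Your adjustment doubles Bacteroidetes, which might already read high. Predicted coverage does not reliably give even the direction of bias, and a poorly covered phylum can be overrepresented.

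Drop the adjustment, and reserve DNA and money for qPCR of total bacteria, dominant groups and Bacteroidetes in the same extracts. Divide read share by qPCR share, judging both excesses and deficits against replicate scatter. Compare weighted scores with plain mismatch counts too, since the latter may follow sequencing more closely.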